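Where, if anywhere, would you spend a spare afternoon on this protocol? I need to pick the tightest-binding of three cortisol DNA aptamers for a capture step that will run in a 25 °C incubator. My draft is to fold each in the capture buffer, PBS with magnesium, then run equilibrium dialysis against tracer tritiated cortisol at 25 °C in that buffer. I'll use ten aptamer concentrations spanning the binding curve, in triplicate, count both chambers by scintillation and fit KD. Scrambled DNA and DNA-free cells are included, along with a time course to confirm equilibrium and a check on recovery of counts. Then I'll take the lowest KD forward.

Cortisol is small and uncharged, so it should cross the membrane readily, and the charge on the retained DNA will not create a Donnan imbalance in its distribution. With ligand at tracer level, the excess of counts on the DNA side gives the bound fraction quite directly.

Suppose one aptamer comes out clearly tightest. What else could put extra counts in its chamber? General association with DNA would also appear with the scrambled sequence. Sticking to the membrane or walls would show in the DNA-free cells and the recovery of counts, and counting both chambers means that lost tracer is not mistaken for bound tracer. A chamber that had simply not finished equilibrating would be exposed by the time course.

Could the winner be tightest only under the assay conditions? That is often the weakness of aptamer comparisons, because folding depends on salt, magnesium and temperature. Here, though, folding and measurement use the capture buffer, and binding is measured at the capture temperature. A partly misfolded aptamer would show a weaker apparent KD, but that penalty is relevant, since the same preparation would supply fewer working molecules during capture.

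Now suppose the three look alike, or none seems to bind well. Tracer concentrations above KD could flatten real differences, but true tracer conditions avoid that. A nonbinding radioactive impurity would lower the plateau for all three, which curves spanning the binding range would reveal, and it would be unlikely to reorder them. DNA leaking across the membrane would erode the difference between chambers over time, so the time course would fail to settle. If the fits still overlap after ten concentrations in triplicate, the candidates are close enough that choosing the nominally lowest costs little.

Each plausible route to a wrong choice is either already controlled or reflects how the aptamer would behave in use. I would keep the afternoon, run the protocol as drafted and take the lowest KD forward.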